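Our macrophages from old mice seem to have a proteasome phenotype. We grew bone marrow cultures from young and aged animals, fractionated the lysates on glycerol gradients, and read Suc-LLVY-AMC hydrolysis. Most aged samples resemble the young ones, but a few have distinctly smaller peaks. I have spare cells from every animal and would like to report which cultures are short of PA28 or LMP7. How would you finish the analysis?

Your normal-looking cultures need as much attention as the low ones. Gradient activity can survive PA28 loss nearly unchanged, and β5 takes over the position of missing LMP7, so either shortage could be hiding in that majority.

1. **Blot every animal's cells for both proteins.** Use freeze-thaw lysis in a low-salt buffer containing about 1 mM MgCl2, 2 mM ATP and 10% glycerol. Compare PA28β and LMP7 in equally loaded whole lysates. This is the deciding measurement, although PA28β will not necessarily reveal an isolated PA28α deficit or defective docking.

2. **Find out what true loss looks like.** Before classifying animals, prepare wild-type, PA28-null and LMP7-null macrophages identically. Published results are inconsistent: cleavage without LMP7 may be weaker, similar or stronger, and the discrepancy is unexplained. The PA28 finding also has little independent support. Let the differences among your controls, weighed against replicate noise, determine the cutoffs. A partial decline with age may act differently.

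3. **Put the activities on a common scale.** Layer the same amount of protein on each 20–40% glycerol gradient, with ATP and magnesium throughout, and run at 280,000 g for 20 hours. Measure hydrolysis of about 100 μM substrate over 30 minutes at 37°C. The young controls should peak around 31–33% glycerol. Add up the peak fractions and divide each animal's total by the young control value.

4. **Read the bands first.** Low LMP7 establishes its depletion regardless of the trace. Low PA28 beside a nearly normal trace fits PA28 depletion. Low PA28 in one of your small-peak cultures points to a further problem.

5. **Follow up the affected cultures.** A smaller peak could come from inhibited proteasomes or simply fewer of them. Assess core abundance with α-subunit antibodies, then examine assembly by native electrophoresis with detection of α4, Rpt6 and PA28β.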